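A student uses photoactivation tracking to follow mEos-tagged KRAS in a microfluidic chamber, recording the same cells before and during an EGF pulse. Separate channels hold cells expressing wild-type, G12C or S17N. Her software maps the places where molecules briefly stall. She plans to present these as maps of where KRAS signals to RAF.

Question 1. Does a stall show that KRAS is signaling?

It does not, because any slow partner can hold KRAS still, however the tracks are collected. EGF brings the activator SOS1 to the membrane, where it is trapped about twice as much as BRAF. Her maps may therefore include inactive KRAS held by SOS1.

Question 2. Which channel might stall most, and how can she predict it?

She should track both partners during the same pulse. For each free or bound state, she multiplies the share of time KRAS spends there by that state's trapped fraction, then adds the products. S17N binds exchange factor several times more tightly than wild-type does, so it may exceed even G12C. Starved wild-type before the pulse is the appropriate low reference.

Question 3. What must she verify before labeling the maps?

This pattern is not seen consistently across labs, so she must test it in her cells. She should measure GTP loading, compare SOS1 colocalization against an inert membrane protein, and see whether depleting SOS1 removes the extra stalls.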